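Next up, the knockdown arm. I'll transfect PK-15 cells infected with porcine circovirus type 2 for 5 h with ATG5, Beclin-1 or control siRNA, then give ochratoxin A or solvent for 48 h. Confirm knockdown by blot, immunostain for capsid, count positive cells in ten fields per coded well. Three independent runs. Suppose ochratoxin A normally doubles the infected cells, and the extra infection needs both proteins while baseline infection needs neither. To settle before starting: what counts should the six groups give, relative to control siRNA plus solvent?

I'm counting positive cells per field, so each number reflects both the fraction infected and how many cells remain attached. Could I lose the ochratoxin effect simply by losing host cells? All six groups receive transfection reagent and siRNA, so that burden should largely cancel, and any harm from a particular knockdown would show in its solvent group. What wouldn't cancel is an interaction, with autophagy-deficient cells tolerating ochratoxin less well.

To turn a true doubling into an apparent return to baseline, though, that interaction would have to remove about half the cells, or impair the survivors comparably. That seems unlikely at a dose mild enough to double the infected count in control cells, and such thinning would be conspicuous. A nuclear counterstain in the same fields will show it and let me report percent positive as well.

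I also wonder about timing, since ochratoxin arrives before the existing ATG5 and Beclin-1 have decayed. Depletion takes roughly one to two days, so some early stimulation could escape, even with a convincing final blot. But this virus is slow too, needing roughly a day or more per cycle, so much of the extra infection should develop as the proteins become scarce. With good knockdown, I'd expect at most a modest residual rise, which would leave the comparison readable.

Relative to control siRNA plus solvent at 1, I therefore expect about 2 for control siRNA plus ochratoxin A. ATG5 siRNA plus solvent and Beclin-1 siRNA plus solvent should each give about 1, because baseline infection needs neither protein. ATG5 siRNA plus ochratoxin A and Beclin-1 siRNA plus ochratoxin A should also each give about 1, or slightly more if depletion is incomplete. Either knockdown removes the extra infection and leaves the baseline intact.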